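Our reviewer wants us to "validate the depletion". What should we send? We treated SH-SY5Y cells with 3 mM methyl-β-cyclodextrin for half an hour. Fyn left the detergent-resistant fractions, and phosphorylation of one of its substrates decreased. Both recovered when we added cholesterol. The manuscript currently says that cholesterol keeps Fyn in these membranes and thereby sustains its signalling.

Most people would run a cholesterol assay and point to the rescue. Neither tells you everything that left the membrane. A mild treatment can displace proteins and reduce phosphatidylcholine and sphingolipids without visibly lowering bulk cholesterol. Added cholesterol may then repair membrane order despite the remaining deficit. The literature is inconsistent here, so you need measurements from your own line.

Send a table covering all three lipid classes. Make detergent-free membranes from vehicle, treated, rescued and time-matched recovery cultures in at least three independent repeats. Determine protein and cholesterol, then analyse chloroform and methanol extracts by mass spectrometry or calibrated thin-layer chromatography. Report amounts per milligram of protein, with losses given as 1 − treated/vehicle.

If cholesterol is the only class depleted, and add-back brings it and Fyn to baseline, you have support for its role. Otherwise, write that the effect was cyclodextrin-sensitive and reversed by cholesterol loading, and test whether inhibiting cholesterol synthesis reproduces it. Mention any cholesterol overshoot or unrestored lipids. Either way, drop "thereby", because parallel changes do not show that Fyn's displacement reduced signalling.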